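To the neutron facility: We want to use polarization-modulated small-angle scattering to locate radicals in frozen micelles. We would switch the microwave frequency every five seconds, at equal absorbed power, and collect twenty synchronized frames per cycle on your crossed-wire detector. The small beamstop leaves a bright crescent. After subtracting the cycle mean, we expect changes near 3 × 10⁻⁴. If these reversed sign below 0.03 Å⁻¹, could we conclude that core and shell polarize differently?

Reply: Periodic heating would be most people's first objection, but equal absorbed power in both half-cycles takes care of that.

My concern is that your sample and our acquisition keep the same time. Removing an average removes only what stays constant. Anything that the instrument does at a fixed point in every cycle stays in the data, and becomes more convincing the longer you count.

A crossed-wire detector can do just this, probably because of its readout. Its pixel responses can vary by about 7 × 10⁻⁴, with a phase that steps from row to row. Even illumination should largely average that away, but your crescent lights only a few pixels, and their modulation spreads along the wires into the low-Q data. I can't give you its size or sign without measuring it. If it opposes your signal, it could cancel and then overtake it, and you would assign a structure to the micelle that belongs to the detector.

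So the reversal alone would not support your conclusion. Reduce the leakage, then run matched solvent with the same microwave cycle, trigger, frames, geometry and beamstop, to comparable statistics. Put both runs on a common scale, remove each one's own cycle mean, and subtract the blank's remaining variation from the sample's at every Q. Don't normalize frames by the crescent, whose modulation can pass for a transmission change. A reversal that survives is worth modelling, provided that the detector behaved alike in both runs.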